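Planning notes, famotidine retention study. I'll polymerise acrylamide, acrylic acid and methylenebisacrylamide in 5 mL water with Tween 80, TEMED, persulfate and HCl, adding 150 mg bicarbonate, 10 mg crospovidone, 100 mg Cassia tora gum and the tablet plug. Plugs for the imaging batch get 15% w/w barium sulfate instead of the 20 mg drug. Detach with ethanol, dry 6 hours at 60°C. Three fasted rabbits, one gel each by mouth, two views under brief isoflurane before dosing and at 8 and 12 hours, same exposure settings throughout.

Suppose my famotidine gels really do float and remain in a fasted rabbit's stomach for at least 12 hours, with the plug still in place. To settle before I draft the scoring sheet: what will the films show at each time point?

Barium labelling works well in compact tablets because the contrast stays concentrated and adds little weight. A superporous hydrogel swells enormously, so barium spread through it could fade from view. Mine, however, is confined to the plug. Assuming a plug of roughly 100 to 150 mg and 6 to 8 mm across, I have about 15 to 23 mg of barium sulfate, or around 50 mg per square centimetre. That should attenuate the beam by a few tens of percent, enough to see through a rabbit. It is also insoluble, so it should largely stay with the plug.

Could it sink the gel? I am replacing 20 mg of drug with a similar mass of inert solid, while buoyancy comes from gas in several millilitres of porous polymer. Even 20 mg of extra weight needs only about 0.02 mL of gas to offset it, and the swelling network is unchanged, so the imaging batch should behave like the real one.

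Fasted rabbits usually retain hair and caecotrophs in the stomach, but that mottled background is unlikely to mimic a compact barium spot, given a baseline and two views.

I expect no marker before dosing, then a small, discrete opacity within the stomach on both views at 8 hours and again at 12, perhaps larger and softer-edged as the plug hydrates. The surrounding gel will be barely visible, if at all. I'll score the marker's presence, location and integrity, treating these as evidence of retention, since position alone won't establish floating.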